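When a filter's choices are tied to the thing you are measuring, every later calculation inherits those choices. Population geneticists see this when they keep only DNA positions that were read in almost all their genomes. Positions that vary are the likeliest to fail, so real variation is removed, and perfectly correct arithmetic then gives too low a diversity.

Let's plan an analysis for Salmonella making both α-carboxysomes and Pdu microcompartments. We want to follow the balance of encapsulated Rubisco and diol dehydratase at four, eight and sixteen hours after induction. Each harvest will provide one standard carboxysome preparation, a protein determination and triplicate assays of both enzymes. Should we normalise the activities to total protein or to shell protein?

Look upstream of the division. Both measurements come after a filter, and no denominator restores what a filter has removed. The purification is our rule for keeping positions, and dehydratase-containing particles are our lost variation. Either normalisation would tell us that Rubisco dominates throughout, whatever the cells were doing.

The geneticist understands her filter and can loosen it. We don't know why ours selects. We do know that comparable size and common shell proteins don't guarantee joint recovery: from Salmonella, each compartment's standard protocol brings back its own activity and none detectable from the other.

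So split every harvest before lysis, run the carboxysome and Pdu protocols exactly as established, and assay both enzymes in both products. Then plot activity per milligram against time separately for each protocol. Don't read a ratio between the two preparations as the ratio inside the cell, because their recoveries may differ.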